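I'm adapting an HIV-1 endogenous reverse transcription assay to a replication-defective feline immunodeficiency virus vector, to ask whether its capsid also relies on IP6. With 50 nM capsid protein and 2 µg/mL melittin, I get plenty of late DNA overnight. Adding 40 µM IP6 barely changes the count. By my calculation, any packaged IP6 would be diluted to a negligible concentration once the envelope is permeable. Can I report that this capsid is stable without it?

You first need to see whether the result survives more melittin. With HIV-1 at the same capsid concentration, doses below about 2.5 µg/mL can permit late DNA synthesis without added IP6, although the reaction needs IP6 at higher doses. One explanation is that partly retained membrane stabilizes the core. Your dilution calculation would miss that protection.

The evidence is qualitative, the membrane explanation has not been shown directly, and the threshold may not transfer to FIV. You can check as follows.

1. Hold capsid protein at 50 nM. A starting buffer borrowed from HIV-1 is 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.
2. Build a melittin series around 10 µg/mL, using 1, 2.5, 5, 10 and 20. Run every dose both with and without 40 µM IP6. This pairing matters most, because yield alone cannot reveal dependence.
3. Include reactions lacking melittin and reactions lacking dNTPs. Your late signal must require dNTPs, or you may be counting plasmid.
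4. Incubate for 16 hours at 37°C, then measure early and late DNA.
5. At each dose, calculate R = late copies with IP6 / late copies without IP6. Report R as a lower bound if the denominator is at the no-dNTP background.
6. Work at a dose where R has reached a high plateau and the supplemented yield is still strong.

If raising melittin selectively suppresses the reactions lacking IP6, your original condition probably disrupted the envelope too little. If both sets fall together, that does not demonstrate an IP6 requirement. If both stay high throughout, intrinsic stability becomes more plausible, though you should limit the claim to the conditions tested. Repeat the titration if you change particle concentration, purification or melittin lot.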